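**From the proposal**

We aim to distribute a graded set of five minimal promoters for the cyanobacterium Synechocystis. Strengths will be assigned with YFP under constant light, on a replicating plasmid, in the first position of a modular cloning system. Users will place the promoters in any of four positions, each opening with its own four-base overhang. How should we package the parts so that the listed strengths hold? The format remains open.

**Colleague's comments**

The catalogue would describe each element in one setting and promise the same behaviour in four. Elements cut down to their core are liable to depend on whatever is joined to them, probably because the polymerase extends onto neighbouring sequence. Different elements can respond differently, so one correction factor won't serve.

Your overhangs supply that neighbouring sequence. A user's "strong" promoter might fall below your "medium" one, and a failed design would be attributed to its genes. I know of this in E. coli and can only suspect it in Synechocystis, whose polymerase differs.

Changing nothing but the upstream scar can move expression more than tenfold. J23100 in E. coli loses about 12.5-fold between CIDAR sites A and E. Begin by measuring all twenty promoter and overhang combinations in your host. Any promoter that holds steady can ship as it is.

For the rest, either specify the original junction or find a spacer by screening, as sequences designed to be neutral can't be trusted. Insert 36 random bases between overhang and promoter in its worst position, and compare about two 96-well plates of clones with the first-position level. Retest and sequence the matches, check that they stay near target behind all four overhangs, and distribute each spacer and promoter as a single part.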